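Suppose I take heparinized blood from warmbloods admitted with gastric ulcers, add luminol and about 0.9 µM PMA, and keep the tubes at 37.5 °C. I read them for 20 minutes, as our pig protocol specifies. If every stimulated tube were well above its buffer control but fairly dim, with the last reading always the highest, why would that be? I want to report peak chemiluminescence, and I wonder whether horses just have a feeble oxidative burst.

You would be seeing only the start of the response. In equine patients under these conditions, the light peaks at around 50–60 minutes, whereas pigs are reported to peak at 10–15. Stopping at 20 minutes underestimates both peak height and total output, so your curves could not tell you whether the burst is feeble.

Nobody has established why it takes so long. Horse neutrophils may activate more slowly, or the PMA dose may be submaximal, or the warming and handling of the tubes may slow things down. You don't have to settle this, because following the signal until it clearly falls works in each case.

Read every 5 minutes for 90 minutes, keeping the tubes dark and warm between readings and running the buffer controls alongside. That duration is workable, though it isn't a proven optimum. Check the slowest curve before you stop, and carry on if it hasn't turned downward. No calculation will recover the missing part of a 20-minute trace, so draw fresh blood and take your peaks from the longer run.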